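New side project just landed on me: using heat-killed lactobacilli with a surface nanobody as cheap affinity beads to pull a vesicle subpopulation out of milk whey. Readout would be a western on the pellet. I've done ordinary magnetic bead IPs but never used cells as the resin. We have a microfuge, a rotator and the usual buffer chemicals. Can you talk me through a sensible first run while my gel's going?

Treat it as an ordinary IP with spins replacing the magnet. The main difference is that lactobacilli can bind vesicles themselves, so run nanobody cells with whey, identically killed non-displaying cells with whey, and nanobody cells with buffer alone. That last tube reveals bacterial bands your antibodies recognise.

Clear the whey twice at 10,000 g for 15 minutes at 4°C, bring it to about pH 7.4 if acidic, and pass it through a 0.45 µm filter if you have one. Spin a cell-free aliquot alongside your samples too, since leftover casein can pellet and carry vesicles down.

Use about 10^9 cells per tube, roughly 1 to 2 mL at OD600 of 1. Wash twice in PBS, spinning at 5,000 g for 3 minutes, and block for 30 minutes in PBS with 1% BSA. Add 1 mL of whey and rotate for 2 hours at 4°C. Save input and unbound samples, then wash three times in 1 mL of PBS, moving to a fresh tube for the last wash. Leave out your usual IP detergent, which can disrupt vesicles.

Elute in 40 µL of SDS sample buffer at 70°C for 10 minutes, spin hard and load 20 µL of the supernatant. Blot for the target and a vesicle marker such as CD9 or TSG101, using antibodies that recognise your milk species. Tetraspanins usually need non-reducing buffer, so split the eluate before adding DTT. Block the membrane with BSA, since milk may contain your antigen.

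You want both bands enriched over the non-displaying control, as target alone could be soluble protein. If both strains pull down equally, preclear with control cells and wash with 300 mM NaCl. Should that fail, try 50 mM methyl-α-D-mannopyranoside during binding (unless your nanobody recognises mannose), in case bacterial lectins have survived heating and are holding vesicle glycans, which BSA won't block. If neither strain pulls anything down, compare live and killed cells for antigen binding, because heating may have damaged the nanobody. If that's fine, try more whey overnight, or put purified nanobody on magnetic beads to check that the epitope is accessible on vesicles.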